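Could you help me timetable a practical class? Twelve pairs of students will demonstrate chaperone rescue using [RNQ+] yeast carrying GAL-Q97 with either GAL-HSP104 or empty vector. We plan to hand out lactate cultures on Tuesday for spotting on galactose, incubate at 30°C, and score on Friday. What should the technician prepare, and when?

Your timetable has the injury and the rescue beginning together, on the plate. When injury develops faster, most cells succumb before help takes effect. Here Q97 aggregates within hours, and Hsp104 induced alongside it can yield just a few colonies. On Friday your students could reasonably decide that the chaperone fails.

A night in galactose before spotting gives uniform Hsp104 rescue while vector stays inhibited, probably through gradual loss of Rnq1 seeds and outgrowth of protected cells. Have fresh transformants from one stock growing in lactate by Monday. That evening, the technician should move half of each culture into selective 2% galactose. On Tuesday, students equalize densities and spot tenfold dilutions of both halves. Rehearse this once beforehand to check the induction time. On Friday, have them judge rescue from the preinduced spots, then pool their colony counts from the direct spots to compare Hsp104 with vector.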